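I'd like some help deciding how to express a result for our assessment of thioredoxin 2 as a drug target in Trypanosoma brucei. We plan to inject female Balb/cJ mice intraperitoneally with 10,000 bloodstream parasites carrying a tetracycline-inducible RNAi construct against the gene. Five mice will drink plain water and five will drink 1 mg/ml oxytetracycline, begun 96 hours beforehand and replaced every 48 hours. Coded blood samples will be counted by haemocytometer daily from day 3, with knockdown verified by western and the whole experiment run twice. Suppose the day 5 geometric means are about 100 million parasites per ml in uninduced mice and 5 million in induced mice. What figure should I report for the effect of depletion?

Parasite counts grow multiplicatively, so the ratio of geometric means is the right measure. Here it is 5 million over 100 million, or 0.05.

Only the induced mice receive oxytetracycline, so could the drug itself explain that gap? It would have to cost the parasites over four doublings in five days. Oxytetracycline is poorly absorbed by mouth, and this dose should give blood levels of roughly a microgram per ml or less. That is enough for the sensitive tetracycline switch, but well below what appreciably slows trypanosome growth. Nor is a modest change in drinking or gut flora a plausible source of a twentyfold difference. With knockdown confirmed by western, you can reasonably attribute the effect to depletion.

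Calculate the difference on log counts, with each mouse as the unit and experiment as a block, then back-transform the 95% confidence interval. Show the daily curves alongside it. Report that thioredoxin 2 depletion reduced day 5 parasitaemia by 95%, a twentyfold or 1.3 log10 reduction relative to uninduced controls.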